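A marker is only known to be exclusive among the things it was tested against. Today's reading makes this concrete. Dividing precursors of the brain's myelin-making cells are counted by staining for NG2, but dividing immune cells called microglia can stain too. Irradiation makes more microglia divide, inflating the count unless a second stain, Iba1, is used to exclude them.

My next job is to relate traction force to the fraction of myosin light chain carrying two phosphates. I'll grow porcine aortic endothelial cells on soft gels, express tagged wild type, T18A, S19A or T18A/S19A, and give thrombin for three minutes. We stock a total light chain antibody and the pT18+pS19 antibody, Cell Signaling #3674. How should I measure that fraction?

Mutation, like irradiation, could make a normally scarce impostor common. Mine is light chain phosphorylated only at T18. On blots, #3674 detects that form of S19A, however specific it looks in native lysates or stained cells. I'd see wild-type and S19A bands, nothing for T18A or the double mutant, and would credit S19A's traction to di-phosphorylation it cannot have.

My second identifier has to be mobility, since ordinary gels pile all the forms together. I'll use 10% gels with 30 μM Phos-tag and 60 μM MnCl2, soaking them before transfer for 30 minutes in transfer buffer with 2 mM EDTA, then 15 without. On the total light chain blot, I'll divide each construct's two-phosphate band by the sum of its zero-, one- and two-phosphate bands.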